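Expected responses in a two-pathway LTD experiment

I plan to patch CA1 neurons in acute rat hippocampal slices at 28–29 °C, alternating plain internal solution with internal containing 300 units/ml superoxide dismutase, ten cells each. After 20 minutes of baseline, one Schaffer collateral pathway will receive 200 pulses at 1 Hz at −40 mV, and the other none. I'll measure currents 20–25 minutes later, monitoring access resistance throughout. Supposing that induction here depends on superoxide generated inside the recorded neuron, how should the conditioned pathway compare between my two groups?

Your comparison depends first on getting enough enzyme to the synapses. At roughly 4,000 units/mg, 300 units/ml is about 2 µM of the 32 kDa dimer. With a rate constant near 2 × 10⁹ per molar per second, that gives superoxide a lifetime of roughly 0.2 ms, against seconds or longer for spontaneous dismutation at low concentrations. The enzyme is catalytic and won't saturate or run out during 200 pulses. It should diffuse 100 µm along a dendrite in several minutes, with loading through the tip taking perhaps 10–20 minutes, so your baseline allows substantial, if incomplete, delivery to proximal synapses.

The neuron also has its own dismutase, plausibly at micromolar levels or more, so your addition may not overwhelm the existing scavenging. That soluble enzyme washes out in both groups on about the same timescale as yours enters, which increases the contrast by induction. This limits confidence in a complete block, especially at distal synapses, but doesn't reverse the expected direction.

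You might also wonder whether the hydrogen peroxide produced could itself inhibit LTD. However, dismutase makes only one peroxide per two superoxides, and much of that superoxide would have become peroxide anyway. Production is limited by superoxide supply, while peroxidases, membrane permeation and the pipette remove the product. The extra peroxide should be small, and adding catalase alongside the dismutase would test this if you need to.

On your premise, expect the conditioned pathway to depress with plain internal, perhaps to roughly 50–70% of baseline, and to show less depression with dismutase, staying near baseline if loading is good. The unconditioned pathway should remain near 100% in both groups. Stimulate fairly proximally and match the time from break-in to induction, since residual LTD could reflect incomplete scavenging.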